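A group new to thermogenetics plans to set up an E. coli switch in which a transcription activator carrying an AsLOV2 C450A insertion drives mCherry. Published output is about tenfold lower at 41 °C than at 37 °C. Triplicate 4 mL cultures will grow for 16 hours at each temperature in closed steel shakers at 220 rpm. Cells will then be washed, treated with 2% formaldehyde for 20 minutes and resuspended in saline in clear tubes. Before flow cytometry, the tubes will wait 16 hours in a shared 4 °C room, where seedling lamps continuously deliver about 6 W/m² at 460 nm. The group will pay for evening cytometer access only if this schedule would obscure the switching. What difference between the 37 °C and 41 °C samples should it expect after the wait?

We have a light-sensing domain sitting under blue lamps, so we should first ask whether the switch could keep operating. C450A removes the cysteine needed for the normal light-induced adduct. Such variants can still respond through flavin photoreduction, so the mutation alone doesn't settle it. However, the cultures grow in closed steel shakers and meet the lamps only after fixation, in cold saline. Even if the activator changes shape then, we get no new transcription or translation.

Could the light erase the mCherry already made? We have 16 × 3600 = 57,600 seconds of exposure, giving 6 × 57,600 = 345,600 J/m², or about 35 J/cm². That is enough to take seriously, but mCherry absorbs weakly at 460 nm, far from its peak near 587 nm. Direct bleaching should also remove the same fraction from similarly lit samples, preserving their ratio unless the signal approaches background.

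We might worry more about the flavin, because LOV domains lacking that cysteine can generate reactive oxygen under blue light, even in dead cells. But the domain is on the activator rather than fused to mCherry, whose chromophore is sheltered inside a protein barrel, and plenty of other cellular material competes for the oxidants. Some loss is possible, but hiding a tenfold difference would require severe damage concentrated in the brighter samples.

Could the dim samples catch up instead? Some mCherry may finish maturing after fixation, but only protein that already exists can do so. After 16 hours of shaken growth, much of it should be mature, and we have no good reason to expect a large hidden pool specifically at 41 °C. Formaldehyde may lower fluorescence or add background, but both sets receive the same treatment, and an evening run would not avoid it.

We should therefore expect the 41 °C samples to remain roughly tenfold dimmer than the 37 °C samples, assuming the switch performs as published. We can be quite confident that the wait will leave the switching clear, though less sure of the exact ratio. The group should keep its schedule and skip the evening fee.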